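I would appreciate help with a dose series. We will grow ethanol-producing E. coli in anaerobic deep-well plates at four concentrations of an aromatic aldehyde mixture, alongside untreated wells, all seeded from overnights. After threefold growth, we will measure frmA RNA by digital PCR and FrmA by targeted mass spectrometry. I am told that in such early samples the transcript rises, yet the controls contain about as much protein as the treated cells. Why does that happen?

The transcript does rise while the protein is plentiful on both sides, and the most plausible reason is that the controls bring FrmA along from the overnight culture. After threefold growth, a third of the biomass is still inoculum. Most proteins are cleared by dilution, whereas mRNA lasts only minutes.

Untreated cells also express frmA more strongly than treated cells in stationary phase, presumably because they hold more acetaldehyde by then, while treated cultures have inactivated the added aldehydes. A less likely account of your early gap is that FrmA simply responds weakly or slowly to its message, with any starter.

Your targeted assay suits the check. Run it on the inocula for both treated and untreated wells. Set up a duplicate plate to harvest after more than fivefold growth, judging each dose by its own density and noting its growth phase. Then repeat the early harvest with overnight and prolonged exponential precultures side by side.

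Move to exponential precultures if the control overnight proves rich in FrmA and they remove the mismatch. Meanwhile, report RNA induction without a detectable protein difference at 1.6 doublings.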